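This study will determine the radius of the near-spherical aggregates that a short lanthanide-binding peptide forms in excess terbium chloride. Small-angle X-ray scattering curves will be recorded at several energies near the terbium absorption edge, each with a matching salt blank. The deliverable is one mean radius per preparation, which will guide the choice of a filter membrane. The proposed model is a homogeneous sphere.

The choice of model depends on which quantity will be reported. For aggregates of this kind, a homogeneous peptide–metal sphere fails when it is used to count ions per peptide. It credits the peptide with all the terbium enriched in the particle and comes out about tenfold high, even after blank subtraction. That count requires a separate salt phase alongside the complex and water.

Our only deliverable is a radius. Size is read from the shape of the scattering curve, including where it bends and where any minima fall. Reassigning metal among phases that are uniformly mixed through the sphere leaves that shape unchanged, so an extra phase would contribute nothing to the answer.

At each energy, we will subtract the corresponding blank and fit a sphere form factor averaged over a size distribution, with the intensity scale free. We will inspect the residuals and record the mean radius with its uncertainty, without converting the scale into a composition. The homogeneous sphere is adopted as proposed.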